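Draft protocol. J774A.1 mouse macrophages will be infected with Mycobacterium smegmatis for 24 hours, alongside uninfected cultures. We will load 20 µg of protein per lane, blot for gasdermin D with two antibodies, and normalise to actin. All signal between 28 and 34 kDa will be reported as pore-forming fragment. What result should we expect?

Comments. Unequal cell recovery is the obvious worry, but matched loading and actin normalisation cover it. The weaker point is that a range of mobilities defines the product. Whatever else falls within that range is counted too, even something created by the treatment. In engineered leaves, an enzyme can seem to raise taxadiene yield by increasing a native compound that elutes almost with it and shares its main ions.

Your antibodies, like those ions, may report two things. Expect an upper bound on the pore-forming fragment, twice the true value if an equally strong neighbour is present. Mycobacteria-infected THP-1 cells can show such a doublet with both of two antibodies, and only its upper band matches that fragment. Whether J774A.1 cells do so needs testing.

1. Prepare a J774A.1 reference, trying 100 ng/mL LPS for four hours followed by 20 µM nigericin for 30 minutes.
2. Run it with your samples on a 12% Bis-Tris gel, far enough to split bands 1–2 kDa apart.
3. Report only the band that lines up with the reference.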